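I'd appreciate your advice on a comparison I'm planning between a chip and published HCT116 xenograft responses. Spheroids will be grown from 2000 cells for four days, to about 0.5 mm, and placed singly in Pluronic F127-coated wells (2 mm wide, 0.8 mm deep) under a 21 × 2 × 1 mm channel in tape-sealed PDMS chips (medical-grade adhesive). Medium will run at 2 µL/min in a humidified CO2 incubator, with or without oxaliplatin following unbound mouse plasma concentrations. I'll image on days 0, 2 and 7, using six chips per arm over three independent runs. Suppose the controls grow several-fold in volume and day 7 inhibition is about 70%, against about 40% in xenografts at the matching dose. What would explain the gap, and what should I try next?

The gap most likely reflects real differences between a small spheroid and a tumour. Your spheroid is bathed in plasma-level drug, whereas a xenograft has uneven perfusion, stroma and more slowly cycling cells, all of which tend to blunt the response.

The chip itself is an unlikely explanation. Several-fold control growth argues against meaningful harm from the tape, Pluronic or flow, and both arms share them. Shear is only roughly 0.0001 Pa, and the 42 µL channel is refreshed about every 20 minutes. Oxaliplatin is hydrophilic and partitions little into PDMS, and any loss would reduce inhibition, which is the opposite of your gap.

Next, calculate inhibition the same way in both systems, ideally from growth rates over matched intervals. Then run the same concentration profile at full, half and quarter strength to find the exposure that gives 40% inhibition, and compare that with tumour drug measurements, if available. If lower tumour exposure cannot account for the difference, try larger spheroids or fibroblast co-cultures.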